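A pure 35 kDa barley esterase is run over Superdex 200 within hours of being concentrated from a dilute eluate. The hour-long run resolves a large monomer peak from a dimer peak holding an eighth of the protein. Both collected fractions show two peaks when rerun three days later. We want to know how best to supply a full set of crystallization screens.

For two monomers forming a dimer, the equilibrium dimer-to-monomer mass ratio is 2[M]/Kd, where [M] is free monomer concentration and Kd is the dissociation constant. Concentrating therefore favours dimer. Resolved peaks imply slow exchange, so an early trace lags, and dimer may eventually predominate. Hence, age some concentrated protein at 4 °C until daily traces agree, then fractionate again.

The same exchange remixes isolated pools, so screen each separately and immediately. Only one may crystallize, and only before it remixes. That last possibility is thinly documented, so test both.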